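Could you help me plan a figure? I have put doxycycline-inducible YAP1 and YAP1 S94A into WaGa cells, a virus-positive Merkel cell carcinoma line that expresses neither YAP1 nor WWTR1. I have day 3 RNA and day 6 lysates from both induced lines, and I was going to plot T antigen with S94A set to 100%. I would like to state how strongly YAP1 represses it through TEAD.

Add an inducible GFP line in the same vector, then rerun all three lines with and without doxycycline. S94A can push T antigen up while wild-type pushes it down, so setting S94A to 100% can inflate your repression. Calculate log2(induced/uninduced) for each line and subtract the GFP value from each YAP1 value. Plot both differences, and give each a two-sided test against zero. A wild-type decrease alongside a flat or raised mutant supports TEAD dependence. The mutant's rise has been examined in very few lines, so measure its size in both your RNA and your lysates.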